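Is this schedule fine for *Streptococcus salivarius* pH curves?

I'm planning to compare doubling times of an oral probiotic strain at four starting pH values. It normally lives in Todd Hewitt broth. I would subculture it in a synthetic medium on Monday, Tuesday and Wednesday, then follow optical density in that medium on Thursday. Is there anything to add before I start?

Best answer: Add a genotype check. Defined medium can enrich streptococcal mutants of the fatty acid repressor FabT, sometimes with ordinary-looking growth, though whether your strain does this is an open question.

Sanger-sequence *fabT* from your stock and from whole triplicate cultures in both media after passages one and three, watching for double or overlapping peaks. Mutants in the stock or broth mean restarting from a verified colony. If they are confined to synthetic medium, first try growing in Todd Hewitt, washing twice and switching on Thursday, then sequence the endpoints. If every trace is clean, keep your schedule.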